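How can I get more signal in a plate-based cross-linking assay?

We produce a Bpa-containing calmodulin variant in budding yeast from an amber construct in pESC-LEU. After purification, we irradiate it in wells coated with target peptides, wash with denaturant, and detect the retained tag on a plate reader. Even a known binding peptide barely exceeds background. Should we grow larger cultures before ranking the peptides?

Repair the expression plasmid before scaling up, because larger cultures will not improve incorporation. In pESC-LEU, a leucine tRNA gene starting 463 nucleotides before LEU2 reportedly hampers Bpa insertion considerably. That happens during translation, so it matters for purified protein too.

Confirm that HpaI and SfoI cut only inside that gene, delete the intervening segment, and religate the blunt backbone. Verify the junction and growth without leucine, then remake your protein. Check any alternative LEU2 vector for this gene as well. The evidence is qualitative, so compare old and new preparations on your known binder.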